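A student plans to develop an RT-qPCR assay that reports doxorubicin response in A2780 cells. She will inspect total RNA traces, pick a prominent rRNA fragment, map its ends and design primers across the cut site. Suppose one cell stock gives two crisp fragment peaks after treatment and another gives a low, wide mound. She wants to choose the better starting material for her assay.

**1. Why is the stock with crisp peaks a risky choice?**

A few discrete fragments are what Mycoplasma-infected A2780 cells produce under doxorubicin. Uninfected cells produce diffuse fragments. By choosing the tidier trace, she could build an assay around a contaminant's influence and throw away the response she meant to measure.

**2. What would show that the mound is more than a bad extraction?**

It should grow with dose and time, while untreated controls, the ladder and known-intact RNA processed alongside remain sound. This ties the degradation to treatment, but leaves infection to be tested separately.

**3. What should she do before mapping anything?**

She should test both source cultures by Mycoplasma PCR, with positive and negative controls. Treatment-dependent crisp peaks from a culture verified negative at harvest would deserve mapping. A positive culture means repeating the treatment with never-infected cells, or cells cured with antibiotics and retested negative. That removes the crisp pattern, so she should then drop those two targets and develop her assay around diffuse degradation.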